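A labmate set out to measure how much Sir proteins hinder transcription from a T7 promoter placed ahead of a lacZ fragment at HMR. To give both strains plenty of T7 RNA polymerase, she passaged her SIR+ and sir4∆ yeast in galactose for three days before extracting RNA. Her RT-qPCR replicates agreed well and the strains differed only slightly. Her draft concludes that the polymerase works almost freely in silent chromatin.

That conclusion does not follow, because three days of exposure gives the polymerase time to escape silencing. A small difference at the end can conceal early repression of a hundredfold or more, however well the replicates agree.

She should start again with cells kept off galactose, grow them in 2% raffinose, and add 2% galactose at OD600 0.7. Samples at 0, 0.5, 1, 2, 4 and 8 hours will separate initial protection from later leakage. She should report the normalized sir4∆/SIR+ ratio at about two hours, after checking that only sir4∆ has risen substantially.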